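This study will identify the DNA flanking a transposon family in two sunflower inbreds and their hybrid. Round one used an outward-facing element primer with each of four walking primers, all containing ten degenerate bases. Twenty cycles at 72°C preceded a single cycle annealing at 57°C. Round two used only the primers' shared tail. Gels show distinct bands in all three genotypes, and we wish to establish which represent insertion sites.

Only one cycle allowed the walkers to bind readily, and that matters more than the size of the sunflower genome. A linearly amplified element strand needs one inefficient walker event to become amplifiable, while walker-only background needs two. An estimate based on available binding sites would miss this difference and wrongly discount the bands. Our working expectation is therefore that discrete bands are junctions.

For each genotype, we will repeat round one with the element primer alone, each walker alone and each pair, then reamplify everything. Bands will be accepted when the controls show no more than faint smears. Bands from the element primer alone will prompt a search for inverted copies or mispriming. We will not add permissive cycles merely to brighten lanes, and will reserve nesting for persistent background.

Evidence for this approach comes from one laboratory's maize work, so we will verify it here. Cloned bands must show element sequence continuing beyond the primer into the flank, and the hybrid should display its parents' bands. We will not claim to have recovered every insertion.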